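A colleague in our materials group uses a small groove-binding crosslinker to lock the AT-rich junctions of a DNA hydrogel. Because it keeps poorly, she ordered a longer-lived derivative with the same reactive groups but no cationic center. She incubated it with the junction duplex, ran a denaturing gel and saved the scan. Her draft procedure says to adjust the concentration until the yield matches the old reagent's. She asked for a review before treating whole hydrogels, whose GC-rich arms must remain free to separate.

A crosslink band arises when a molecule settles into a site and then reacts with both strands. Its intensity therefore reflects recognition as well as reactivity, and one duplex cannot separate the two. The draft assumes that any shortfall is lost potency that more reagent will fix.

The deleted center may have had two jobs, however. A cationic hydrogen-bond donor favors the electronegative AT-rich minor groove and clashes with guanine amino groups. Without it, the junctions lose an attraction while the arms lose their protection. The derivative could actually prefer the arms, and raising the dose would then lock the very regions meant to stay free.

The procedure should begin with a panel of otherwise identical duplexes, each holding a single site so that overlaps cannot inflate yield. It should include the junction site and both single and double GC replacements at its central, reacting and flanking positions. Both reagents should be tested on the entire panel, in matching buffer where possible.

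For each denaturing gel lane, she should calculate X/(X + U), where X and U are the crosslinked and uncrosslinked intensities. Each reagent needs an exposure that leaves its best substrate well short of completion. She should then compare the order of substrates for one reagent with the order for the other, because equal concentrations need not be equal effective doses.

Next, heat depurination and piperidine cleavage, followed by a sequencing gel or mass spectrometry, will locate labile adducts, including single-strand ones that give no crosslink band. Finally, the intact product's mass should fit the proposed adduct, although this cannot exclude isomers.

The derivative is a replacement only if it favors, rejects and modifies the same sites. Reversal has little direct evidence behind it and is less plausible if the deleted group never touches DNA, but the present experiment could not detect it.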